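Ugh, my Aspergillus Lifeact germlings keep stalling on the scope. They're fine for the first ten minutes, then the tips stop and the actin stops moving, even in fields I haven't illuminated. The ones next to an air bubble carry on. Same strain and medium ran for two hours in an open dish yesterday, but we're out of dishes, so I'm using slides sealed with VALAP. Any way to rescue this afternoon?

They're almost certainly running out of oxygen. VALAP seals in very little air, and the survivors beside bubbles are the giveaway. Stalling in unilluminated fields rules out phototoxicity.

The quickest rescue is to remount with a generous air reservoir. Cut a pad of your usual medium with 1 to 2% agarose, about 5 mm across, and set it inside a spacer of stacked tape or Parafilm. Add the germlings and coverslip, leaving a moat of air around the pad, and tack only the corners with VALAP. Image near the pad's edge, where oxygen is most plentiful.

If your germlings are already attached to coverslips, invert one over two strips of double-sided tape, add medium and leave both ends open. Work near an open edge and top up as it evaporates. On an inverted scope, you can do better by making a well on a large coverslip with a ring of VALAP or silicone grease, which recreates yesterday's dish. Cover it loosely with a lid and some damp tissue.

Use fresh germlings if you have them, give them 15 to 20 minutes to settle, and check in brightfield that the tips are still extending at half an hour. Keep spare samples unmounted in a humid box until you need them.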